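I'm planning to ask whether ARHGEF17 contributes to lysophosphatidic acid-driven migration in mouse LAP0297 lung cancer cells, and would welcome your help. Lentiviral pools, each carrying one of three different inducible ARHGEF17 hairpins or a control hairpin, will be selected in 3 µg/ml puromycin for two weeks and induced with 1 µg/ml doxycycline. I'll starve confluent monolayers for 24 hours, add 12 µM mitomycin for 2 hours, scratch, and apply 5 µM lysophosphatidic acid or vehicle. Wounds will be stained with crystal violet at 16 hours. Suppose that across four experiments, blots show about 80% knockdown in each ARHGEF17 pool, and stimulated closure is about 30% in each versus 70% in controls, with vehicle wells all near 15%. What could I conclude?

Your useful comparison is the closure that lysophosphatidic acid (LPA) adds above vehicle. That is 55 percentage points in controls and 15 after knockdown, a loss of about 73% of the response alongside an 80% loss of protein.

A hairpin can silence unintended genes, and one alone could produce an effect this large. However, three different sequences, assuming distinct seed regions, should have largely different off-targets. Even if each had a generous one-in-five chance of causing such a defect, all three doing so would be roughly a 1% coincidence, and their matching effect sizes make it less likely still. Shared burdens, such as doxycycline exposure or saturation of the small-RNA machinery, should also affect your induced control hairpin. Pools average out integration-site effects, and unchanged vehicle closure argues against general sickness.

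Differences in proliferation could also alter closure, but they would have to explain a 40-point gap. Sixteen hours allows roughly one doubling at most in freely growing cells, and yours are confluent, starved and treated with about 4 µg/ml mitomycin. The remaining division should be far too little. LPA itself can be degraded over 16 hours, but the control response shows that enough acts for long enough, and closure at 70% has not hit the ceiling.

You could therefore conclude that ARHGEF17 contributes substantially to LPA-driven migration of LAP0297 cells in this wound assay, with no evident effect on basal closure. The remaining response could reflect residual protein or parallel pathways. Rescue with hairpin-resistant ARHGEF17 would add support, but this conclusion does not depend on it. Showing that the effect runs through RhoA exchange activity, or matters for metastasis, would take separate experiments.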